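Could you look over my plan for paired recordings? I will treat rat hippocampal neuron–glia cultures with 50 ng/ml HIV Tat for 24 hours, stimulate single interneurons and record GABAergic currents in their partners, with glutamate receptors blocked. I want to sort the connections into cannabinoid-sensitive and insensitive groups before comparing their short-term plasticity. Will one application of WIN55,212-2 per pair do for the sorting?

Yes, it will. WIN55,212-2 can mislead at excitatory synapses in these cultures, where a form of Tat weakens responses to 2-AG and THC without altering the WIN curve. Not every lab finds that, so anyone recording glutamatergic currents should check with those two agonists. Your connections are inhibitory, however, and Tat spares depolarization-induced suppression of inhibition, so cannabinoid signaling still works there. Record a stable baseline, apply a near-maximal concentration of WIN, and use a threshold for sensitivity chosen in advance. Sort your pairs on that response, as planned.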